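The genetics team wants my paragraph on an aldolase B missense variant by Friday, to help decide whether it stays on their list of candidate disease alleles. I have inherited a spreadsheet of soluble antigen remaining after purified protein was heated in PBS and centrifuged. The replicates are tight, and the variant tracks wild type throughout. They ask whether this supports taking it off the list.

Every tube contained dilute PBS, with nothing to mimic cellular crowding. Crowding encourages self-association and can expose instability that buffer hides, although how often is unknown. Dropping the allele now could mean acting on a false negative. I'll request variant and wild type heated in parallel for two hours, both in PBS and in 30% Ficoll, each normalized to its own 4°C control. If the variant's midpoint falls below wild type's only in Ficoll, instability remains a plausible mechanism. Meanwhile, my paragraph will recommend keeping the candidate.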